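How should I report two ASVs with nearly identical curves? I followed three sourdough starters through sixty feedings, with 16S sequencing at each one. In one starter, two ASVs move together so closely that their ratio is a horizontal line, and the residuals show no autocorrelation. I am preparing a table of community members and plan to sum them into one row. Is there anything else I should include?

Find out what the sequences are before you sum them. Copies in one genome can give that line, but so can two bacteria that depend on each other or respond alike to feeding. Summing those would delete an organism and its association. Autocorrelation wouldn't have settled things either, since turnover among strains with different copy proportions makes true copies drift.

Provided the correlation appears in both counts and proportions, you have a good candidate pair. Classify each ASV and compute their percent identity. Then download whole genomes for both taxa and their relatives, and BLAST both ASVs against all of them. One representative 16S per species won't do.

Use one row if a genome contains both exactly, at separate loci, and check that its copy ratio resembles your read ratio. Use two if each belongs to a different taxon and misses the other's genomes by much more than their own copies differ, usually 1% or less. If they are similar and no genome has both, show both versions, because draft assemblies often collapse copies.

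These rules are only lightly validated. Sequencing colonies from your starter would give you a direct check.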